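A tumor cell in the bloodstream can wear CD45, the standard badge of a white cell, probably picked up from vesicles that white cells shed. I read today that the conventional count throws out everything with CD45, and so loses real tumor cells, especially in advanced disease.

My other reading was on turning rat fat stromal cells into myelin-forming cells. The marker O4 is supposed to announce success, but a single factor, Sox10, switches it on in cells that haven't fully converted. One count runs low and the other high, yet both trust a label in a setting where something else carries it too.

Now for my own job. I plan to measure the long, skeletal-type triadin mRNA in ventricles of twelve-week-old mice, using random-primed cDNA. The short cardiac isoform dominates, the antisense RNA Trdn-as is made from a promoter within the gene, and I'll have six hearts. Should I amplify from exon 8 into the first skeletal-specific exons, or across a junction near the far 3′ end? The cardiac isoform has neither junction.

I notice that I've called both junctions specific after ruling out just one rival. Any unlisted bearer of a label gets counted under the listed name. My far junction is like O4, so what else could carry it? Promoters can fire both ways, and in mouse heart the Trdn-as promoter does. It makes a non-coding sense RNA whose unannotated first exon splices onto the remaining triadin exons. Since I'm using my label to include, I would overcount, and might report long mRNA where there is hardly any.

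Cells can be given another stain, but these two PCR products are identical, even on sequencing. So I'll take the first design, with the forward primer upstream of the internal promoter. I'll go from the last shared sequence, around exon 8, into exons 9–10, avoiding the cardiac-specific end. The product must cross a splice junction, because Trdn-as reaches exon 8. Before ordering, I'll locate the promoter on heart H3K4me3 tracks, since exon numbers vary between annotations.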